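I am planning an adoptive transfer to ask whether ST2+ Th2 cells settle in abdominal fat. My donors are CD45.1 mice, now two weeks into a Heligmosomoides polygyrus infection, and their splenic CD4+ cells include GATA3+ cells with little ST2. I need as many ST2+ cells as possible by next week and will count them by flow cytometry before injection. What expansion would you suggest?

Most people would expand with anti-CD3/CD28 under Th2 conditions and add IL-33, but those antibodies cut both the percentage and yield of ST2+ cells despite the IL-33. Your donor cells are already primed and can mature without further receptor stimulation.

Give total CD4+ cells five days in uncoated wells of complete RPMI, adding only 100 U/mL human IL-2 and 25 ng/mL mouse IL-33. Omit IL-4 and anti-IFN-γ. Base your transfer dose on the GATA3+ST2+FOXP3− count. Whether these cells establish residence is unknown, so check persistence in your recipients.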